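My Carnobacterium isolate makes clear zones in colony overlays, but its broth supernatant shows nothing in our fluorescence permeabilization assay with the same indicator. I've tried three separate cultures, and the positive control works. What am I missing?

Most likely your isolate makes too little bacteriocin in broth. Production in Carnobacterium is often quorum regulated, and the inducing peptide builds up around a colony but can stay below threshold in liquid.

First spot pH-adjusted supernatant on the indicator lawn, and put proteinase K beside a colony in a fresh overlay.

1. If the supernatant is inactive and protease cuts into the colony's zone, work on production. Try APT or acetate-free MRS near pH 6.5 at 20 to 25 °C, inoculate heavily from a plate, and sample from late exponential phase onwards. Adding 1 to 5% filtered liquid from frozen and thawed agar around active colonies may supply the inducer. Test unfiltered supernatant and a pH 2 cell extract too, since peptides stick to filters and cells.
2. If the supernatant inhibits, your assay is missing it. The compound may act slowly or without forming pores, so read for an hour or two and fall back on growth inhibition. Grow the sensor on glucose, since class IIa bacteriocins need the mannose transporter, which a nisin control doesn't test. With a pHluorin sensor, bring any acidic supernatant or extract to the assay pH first, since acid can erase both excitation peaks and may leave a misleadingly normal ratio.
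3. If the supernatant is inactive and the zone resists protease, suspect acid or peroxide. Repeat on buffered, low-glucose agar with catalase.

If broth never works, use the agar extract as your material.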